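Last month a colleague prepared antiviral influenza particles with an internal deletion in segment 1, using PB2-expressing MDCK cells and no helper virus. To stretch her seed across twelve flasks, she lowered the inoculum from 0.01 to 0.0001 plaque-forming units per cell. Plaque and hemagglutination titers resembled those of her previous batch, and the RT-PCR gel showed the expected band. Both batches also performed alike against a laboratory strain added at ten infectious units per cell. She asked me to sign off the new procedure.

I cannot sign yet, because none of these checks establishes equal potency. The cells provide PB2, which makes the defective interfering (DI) segment dispensable. Particles without it should still form plaques and agglutinate red cells, but cannot interfere. At very low multiplicity, most cells initially receive one particle, so there is little co-infection to restore a missing segment, and such particles probably accumulate. Suppression can be over tenfold weaker at a normal titer. Her heavy challenge would hide that difference.

I recommend the following work.

1. Produce batches at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Harvest each at its own plaque titer peak, since activity decays afterward.
2. Measure DI RNA in released particles by RT-qPCR with a primer spanning the deletion junction, and measure segments 5 and 8 alongside it.
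3. Calculate DI copies divided by the mean copies of segments 5 and 8. If the references agree while the ratio falls, suspect segment loss. Use replicates, because qPCR and plaque assays can vary by 40–50%.
4. Examine every segment for new deletions by RT-PCR. A clean gel does not prove that each particle contains the DI segment.
5. Most importantly, repeat the interference test in ordinary MDCK cells with a low challenge multiplicity, such as 0.01. Count released virus by plaques on ordinary cells, since hemagglutination includes defective progeny.
6. Choose the condition that interferes best, supported by DI RNA and plaque titer together. A batch made at 0.1 can be rich in RNA yet less potent. Recheck whenever the seed or scale changes.

Her original 0.01 is a sensible starting point, although 0.001 may do as well. The evidence is narrow, and segment loss is inferred from bulk RNA, so her own screen should decide. MDCK assays with trypsin also largely miss interferon-mediated protection, which may matter in animals.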